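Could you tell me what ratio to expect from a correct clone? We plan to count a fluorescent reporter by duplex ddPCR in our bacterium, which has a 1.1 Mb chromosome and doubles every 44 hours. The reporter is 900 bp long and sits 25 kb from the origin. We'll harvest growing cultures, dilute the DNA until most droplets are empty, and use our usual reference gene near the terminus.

Most people would worry about saturating the droplets, but your dilution takes care of that. I would look at the tempting answer, 1.0, because it rests on a rate from other organisms. At familiar fork speeds, so small a chromosome would be copied in a sliver of each generation.

A figure carried over like that makes the newcomer seem more like its source than it is. Clinical laboratories, for instance, judge staphylococci by one cutoff for the clear zone around an antibiotic disc. Resistant *Staphylococcus pettenkoferi* can pass, probably because that species normally gives unusually wide zones.

Your bacterium probably replicates slowly as well as dividing slowly. Many chromosomes would then have copied the reporter but not yet the reference, and you could mistake a good clone for one with a duplication.

Even at a 44-hour doubling time, a single copy in that position can read 1.3–1.7, although the range comes from just one species. Count against a single-copy gene within 10 kb of the reporter, outside the homology arms and absent from the vector. Provisionally expect 1.0–1.2. In replicate wild-type cultures at the same growth stage, measure the native site against that neighbor for your baseline, and the neighbor against the terminus gene for the positional bias.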